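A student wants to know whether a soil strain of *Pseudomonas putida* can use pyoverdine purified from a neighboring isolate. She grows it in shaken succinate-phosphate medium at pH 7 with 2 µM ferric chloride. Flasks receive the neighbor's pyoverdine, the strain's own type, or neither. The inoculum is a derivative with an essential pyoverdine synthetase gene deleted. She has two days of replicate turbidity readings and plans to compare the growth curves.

**1. When can ferric chloride give a misleading answer about added pyoverdine?**

It can mislead when the question is whether pyoverdine stimulates its own production. In neutral phosphate medium, 2 µM ferric chloride can leave untreated cells short of iron and producing heavily. A supplement that delivers iron then looks inhibitory. That experiment calls for fresh ferrous sulfate, added after the pyoverdine, to give a repressed control.

**2. Does that concern apply to these flasks?**

No, because the synthetase deletion prevents production under any iron supply. There is no background synthesis for the salt to raise, and she is measuring growth. Poorly available iron actually helps, since it gives a usable pyoverdine something to remedy.

**3. How should she analyze her readings?**

She should keep the ferric chloride data, subtract the medium blank, and compare growth rates and final densities across replicates. The strain's own pyoverdine is the positive control. If the neighbor's pyoverdine improves growth over the unsupplemented flasks, that supports use. Unchanged or poorer growth, with a working positive control, suggests that the strain cannot use it.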